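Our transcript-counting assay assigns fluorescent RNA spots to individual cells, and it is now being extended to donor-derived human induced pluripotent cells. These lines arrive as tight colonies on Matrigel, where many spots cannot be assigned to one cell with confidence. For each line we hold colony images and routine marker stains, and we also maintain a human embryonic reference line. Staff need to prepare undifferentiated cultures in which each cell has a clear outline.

Pilot dispersed growth under continuous ROCK inhibition. Thin seeding on Matrigel is insufficient because dividing cells stay joined. ROCK sustains those junctions through myosin II, and Y-27632 weakens them. The evidence covers embryonic lines from a single laboratory, so induced lines must each be tested.

1. Run the embryonic reference alongside the new line. This helps distinguish a line difference from a faulty medium batch.
2. Use untreated polystyrene, fibroblast-conditioned medium and 10 µM Y-27632 together. This choice matters most. Although the plastic is usually considered nonadhesive, sparse embryonic cells attach in this combination and self-renew mainly as single cells. Attachment largely fails without inhibitor, and fails in mTeSR even with it. Ultra-low-attachment ware is not an equivalent.
3. If mTeSR is compulsory, use poly-D-lysine with 10 µM and accept readier clustering. If Matrigel is compulsory, try 20 µM in conditioned medium, because colonies withstand 10 µM there.
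4. Prepare a suspension with trypsin-EDTA and plate about 10,000 cells/cm². Leave dishes still and include inhibitor at every change, since agitation, crowding or brief exposure may alter the outcome.
5. Inspect the growth surface on days 2–3, before rising density produces small clusters around day 5. Look for compact cells with large nuclei, and check that spots can be resolved through the dish.
6. Subculture every 3–4 days to preserve spacing. Embryonic cells double in roughly a day and a third on untreated plastic, or a day and a half on poly-D-lysine.
7. Co-stain Oct3/4 and E-cadherin, because E-cadherin abundance alone can miss junction loss. The contact index equals Oct3/4-positive cells with linear staining at shared borders divided by total Oct3/4-positive cells. Assess about 50–100 cells in at least five areas, in three independent experiments, and adjust dose and density against colony controls.
8. Approve the line only after confirming Oct3/4, Nanog, three-germ-layer potential and renewed colony formation on inhibitor-free Matrigel, since scattered morphology does not reveal cell identity. Karyotype extended cultures, as chromosome stability under these conditions is not established.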